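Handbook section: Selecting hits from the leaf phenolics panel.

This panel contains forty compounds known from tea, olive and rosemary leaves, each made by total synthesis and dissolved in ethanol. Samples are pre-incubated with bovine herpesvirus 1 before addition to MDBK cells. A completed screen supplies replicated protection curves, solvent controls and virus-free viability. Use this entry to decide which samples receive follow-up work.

1. Note the samples' origin. Green tissue extracts can owe their whole effect to trace pheophorbide A, so its predicted protection is subtracted before ranking them. That effect varies among labs and needs checking with pure pigment when you screen extracts. This synthetic panel has no chlorophyll source, so proceed without correction.
2. Exclude doses that alter virus-free viability, because they distort apparent protection.
3. Rank dose-dependent hits by half-protective concentration, since the activity can be credited to the compounds themselves.
4. Retest the leaders from fresh stocks to confirm reproducibility.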